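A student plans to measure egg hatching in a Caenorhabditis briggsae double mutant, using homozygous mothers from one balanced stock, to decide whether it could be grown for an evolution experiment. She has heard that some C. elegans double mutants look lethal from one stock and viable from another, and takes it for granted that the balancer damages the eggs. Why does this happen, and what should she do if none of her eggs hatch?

Question 1. What happens in C. elegans?

Answer. Homozygous mus-81; him-6 and slx-1; him-6 mothers from nT1 stocks leave no viable progeny. From hT2 stocks, they hatch about 15–20% of their eggs and found lines. In neither case do the scored mothers carry a balancer.

Question 2. Is she right to blame the balancer?

Answer. She could be, but the contrast does not establish it. Although nT1 may add to the lethality, the stocks also differ in which repair mutation stays homozygous, so genetic background could account for the gap instead.

Question 3. How should she handle a zero in C. briggsae?

Answer. Her species and genes might show no such effect, but more counts from one stock would not tell her. She should record the zero under that stock and balancer, outcross, and genotype offspring of balancer-free heterozygotes to find double homozygotes. She should score about ten whole broods beside the original homozygotes and follow any hatchlings. If they breed, she should use that line, and she should abandon the genotype only if both sources fail.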